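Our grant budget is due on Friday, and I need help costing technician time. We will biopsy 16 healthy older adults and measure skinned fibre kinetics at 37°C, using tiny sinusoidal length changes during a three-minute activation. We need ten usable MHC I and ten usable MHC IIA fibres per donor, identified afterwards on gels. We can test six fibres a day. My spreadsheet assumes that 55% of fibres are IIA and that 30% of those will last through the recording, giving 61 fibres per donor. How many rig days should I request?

Request about 88 rig days, plus preparation time. Your spreadsheet implies 163, mostly because it assumes that most fast fibres fail at body temperature. That fragility appears to be protocol-dependent. With fixed ends, a cool first activation and minimal movement, expect about 5% exclusions in both types, and budget for 12%.

The limiting type then becomes MHC I, at roughly 35% of fibres. You need 10/(0.88 × 0.35), or 33 fibres per donor, making 528 fibres in 88 days. Cooling would save little and could change the kinetic effects you find.

The costing depends on writing this procedure into the proposal.

1. Fix the two ends, 1–2 mm apart, with dye-marked glutaraldehyde, and mount with new T-clips on those regions.
2. Make experimental solutions with 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Activate fully once at 15°C and a sarcomere length of 2.65 µm, then relax and restore that length.
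4. Bring the relaxed fibre to 37°C in 1–2 minutes, reset baseline force and use a low-EGTA pre-activating solution.
5. Measure plateau tension in up to four randomly ordered solutions. Revisit them without relaxing, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds apiece.
6. Obtain the force-production rate 2πb and detachment rate 2πc by fitting the modulus to Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω). Here ω is angular frequency, α = 1/s, A and k are structural terms, and B and C are cross-bridge magnitudes.
7. Compare tension before and after each sweep, excluding drops above 10% and poor fits.

The allowance reflects a single experienced laboratory and may omit preparation breakages, so cost those separately. Review type shares and losses after your first donors, and check fixation and handling if exclusions run clearly above budget. Do not reuse these figures for patients or force–velocity work.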